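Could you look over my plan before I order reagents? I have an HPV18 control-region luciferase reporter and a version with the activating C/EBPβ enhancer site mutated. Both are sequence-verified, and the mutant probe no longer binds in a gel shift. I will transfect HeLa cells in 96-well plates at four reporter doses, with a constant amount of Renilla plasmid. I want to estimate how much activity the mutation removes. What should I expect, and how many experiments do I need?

Your host is HeLa, which supports activation through this site. Such mutations can look silent in C33A, even though overexpressed C/EBPβ stimulates the reporter there, possibly because BRM and BRG1 are scarce. That concern does not apply here, so proceed as planned and compare areas under the normalized dose curves. Expect roughly a fourfold drop, but check this in your first runs, since results vary between laboratories. For 80% power, use about 8(s/d)² + 2 independent experiments, with s the standard deviation of your log2 ratios and d the log2 effect sought.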